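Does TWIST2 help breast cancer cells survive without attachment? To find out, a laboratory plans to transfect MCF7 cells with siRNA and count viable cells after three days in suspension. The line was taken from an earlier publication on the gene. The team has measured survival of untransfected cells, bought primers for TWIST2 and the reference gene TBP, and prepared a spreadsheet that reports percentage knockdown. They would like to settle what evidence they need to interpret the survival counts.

Each PCR cycle approximately doubles the product, so starting quantity is proportional to 2^−Ct. Abundance relative to TBP is therefore about A = 2^−(Ct target − Ct TBP), and fractional knockdown is 1 − A(treated) / A(control).

Now shrink both abundances a thousandfold. The factor cancels and the reported knockdown stays the same. Neither the spreadsheet nor a published percentage can therefore show that there was enough transcript to matter. The missing quantity is baseline abundance, and it should decide whether the experiment starts.

Estimate it first from untreated MCF7 samples in several RNA-seq studies unconcerned with TWIST2. Multiply the gene's share of the protein-coding total by one million. If the answers all lie below about one while TBP is well measured, the gene is probably unexpressed, and the team should look for an expressing line.

Next, measure A in the actual stock, using intron-spanning primers with positive, no-template and no-reverse-transcriptase controls. A five-cycle lag gives A = 1/32. That lag or more, or a Ct in the mid-thirties, is an approximate warning. Transfect only once expression is clear.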